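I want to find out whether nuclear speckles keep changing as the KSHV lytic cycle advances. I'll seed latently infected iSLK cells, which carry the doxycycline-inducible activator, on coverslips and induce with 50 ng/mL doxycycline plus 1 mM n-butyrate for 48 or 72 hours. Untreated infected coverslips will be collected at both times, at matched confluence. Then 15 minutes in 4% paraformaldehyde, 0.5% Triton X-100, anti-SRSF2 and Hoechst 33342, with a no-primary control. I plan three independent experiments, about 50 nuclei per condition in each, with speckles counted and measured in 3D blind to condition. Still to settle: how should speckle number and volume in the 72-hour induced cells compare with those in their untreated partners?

The expectation comes from what late lytic replication does to the nucleus. Replication compartments expand, chromatin moves to the periphery, and host transcription falls. Splicing factors with less host pre-mRNA to work on tend to collect in speckles, which round up and coalesce.

One risk is that induction is incomplete and the most advanced cells detach, leaving latent or lagging cells overrepresented at 72 hours. That could flatten the difference between 48 and 72 hours, but erasing the contrast with untreated cells would require few lytic cells to remain, which is unlikely with both inducers. An ORF59 or K8.1 co-stain would identify them.

Butyrate also alters chromatin and transcription, and your untreated partners lack it. At 1 mM, I would expect its contribution to be smaller than that of lytic replication, though uninfected cells given both drugs would help you attribute the change to the virus.

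I expect the 72-hour induced cells to have fewer speckles per nucleus, each larger in volume and probably rounder, than their untreated partners. Total speckle volume need not rise. To establish continued change, compare the induced-versus-untreated difference at 72 hours with that at 48, since much of the remodelling may already have happened by then.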